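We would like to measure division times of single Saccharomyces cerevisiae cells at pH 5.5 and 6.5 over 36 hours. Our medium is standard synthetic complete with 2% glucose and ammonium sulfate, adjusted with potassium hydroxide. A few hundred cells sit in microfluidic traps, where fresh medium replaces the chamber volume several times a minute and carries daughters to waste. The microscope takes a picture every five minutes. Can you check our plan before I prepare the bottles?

The usual approach is to adjust ordinary ammonium medium to the desired pH and assume it stays there, and its flaw is that growing yeast acidifies any medium it is left in. A batch flask can finish below pH 4. For that setting, one would use 2.5 g/L ammonium sulfate with 2.5 g/L urea and only light citrate-phosphate buffering, since urea alone can slow growth and stronger buffer prolongs lag near neutrality.

That flaw does not affect your experiment. Your chamber is flushed several times a minute, so acid leaves long before a few hundred cells can accumulate a meaningful amount. They experience essentially the pH of the supply bottle, and you can go ahead with your standard medium.

1. Prepare one batch containing 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 5 g/L ammonium sulfate, 20 g/L glucose and your complete supplement. Make enough for 36 hours of flow, with some spare for priming.
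2. Divide it, and adjust the portions to pH 5.5 and 6.5 with potassium hydroxide. Record how much each needs.
3. Filter-sterilize both, confirm the pH on an aliquot, and check that no precipitate forms that could block a channel.
4. Prime the device, clear any bubbles and load exponentially growing cells. Use the same flow rate and temperature for both conditions.
5. Allow a few divisions for the cells to settle into the new medium, then score the intervals between successive buds.
6. Watch for stalled flow or overgrown traps, and exclude affected positions by a rule chosen beforehand, since those cells no longer receive fresh medium.
7. Measure the pH of each reservoir again at the end, and repeat the experiment with independent cultures on other days.

You can then compare division times directly and report them against the pH of the supplied medium.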